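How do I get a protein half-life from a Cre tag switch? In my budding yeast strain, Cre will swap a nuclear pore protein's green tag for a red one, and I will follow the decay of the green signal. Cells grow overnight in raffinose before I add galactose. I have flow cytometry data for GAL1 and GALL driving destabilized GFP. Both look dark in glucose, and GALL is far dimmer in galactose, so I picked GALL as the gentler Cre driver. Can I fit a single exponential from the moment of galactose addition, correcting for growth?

That fit assumes the swap begins when you add galactose, and your promoter choice puts this in doubt. Cells that recombine overnight start losing green early, while slow induction lets others keep making it. I would rebuild with single-copy, full-length GAL1.

Although GALL is about 50-fold weaker when induced, it leaks more than GAL1 in raffinose. Repression there relies on Gal80, which needs two adjacent Gal4 sites to inhibit Gal4 completely. GALL keeps only one of the pair, which is the probable cause. Your data could not reveal this, because glucose adds Mig1 repression and destabilized GFP disappears too quickly for weak leak to accumulate.

Work through these steps before fitting.

1. Integrate each promoter driving a fluorescent protein without a degron, and verify that there is one copy.
2. Measure steady-state fluorescence in raffinose and any other preculture medium, along with fully induced GAL1. Include reporter-free cells in each medium.
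3. Calculate leak as (uninduced signal − matching blank) / (induced GAL1 signal − matching blank), using the same reporter throughout.
4. Use your destabilized GFP to follow induction and shutoff in single cells. Take the tightest promoter that is fast, strong and uniform enough. If GAL1 makes too much Cre, try a shorter pulse or destabilized Cre.
5. Maintain the final strain on glucose. Count red cells after raffinose growth and in an uninduced culture at the last time point. If there are too many, shorten the raffinose period or add a second control, such as estradiol-dependent Cre.

Do not skip that count, since reporter fluorescence does not give a recombination rate and a dark culture can contain rare switched cells.

Then fit the green decay from the time when switching is essentially complete and green synthesis has stopped. Subtract the growth rate from the per-cell decay rate, and divide ln 2 by the remainder to obtain the half-life.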